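Anyone sorting heart fibroblasts would assume that cells dark for an activation reporter are resting. I read today that soon after a mouse heart attack, most activated cells are still dark, probably because the reporter runs behind the protein. The two sorted fractions therefore look more alike than activated and resting cells really are.

I also read that cultured cells expressing one of several co-delivered plasmids often fail to express the rest. The reason is unknown, but counting them as complete understates output per cell. Both groups are named for a uniformity that they lack. Now to my own job.

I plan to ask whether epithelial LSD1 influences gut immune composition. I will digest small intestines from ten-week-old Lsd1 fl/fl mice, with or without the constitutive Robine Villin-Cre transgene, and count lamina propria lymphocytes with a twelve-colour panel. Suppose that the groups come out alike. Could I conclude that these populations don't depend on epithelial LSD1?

I too would be naming a group for what was supposed to happen to all its cells. Any exceptions would keep doing their job and narrow the difference.

My exceptions would be undeleted crypts, whose signals might sustain normal lymphocyte numbers. I couldn't gate that influence away, as I could an incomplete transfectant, so I might discard a real dependence.

With patches present, I could say only that partial loss is tolerated. The Robine line can leave 10-40% of the epithelium LSD1-positive, probably concealing the poor growth and diarrhea that complete deletion with JAX 021504 can cause. Published experience is mixed, so I'll check for myself. Before breeding the cohort, I'll get 021504 and confirm near-zero LSD1-positive crypts in every segment, then save tissue from each experimental mouse to score again.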